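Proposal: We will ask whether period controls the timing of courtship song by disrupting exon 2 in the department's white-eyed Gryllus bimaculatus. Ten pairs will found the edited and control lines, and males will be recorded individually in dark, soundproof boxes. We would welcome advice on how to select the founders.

Review: Your baseline is a single laboratory stock whose clock is taken on trust. Such stocks accumulate changes that get mistaken for experimental findings. One worm sleep mutant, for example, seems to sleep normal amounts until crossing to wild type removes its masking background. Here, inherited clock defects could disorder the controls' singing and make period seem unimportant.

White-eyed crickets can already carry a large period deletion that includes exon 2 and mimics a knockout. Don't select by target sequencing alone, which reads only a carrier's intact allele. Amplify exons 1–3 and an unlinked control from virgins of both sexes, scoring repeated failure of exons 2 and 3 as a suspected deletion. Then require two copies in every founder by digital PCR, which should give about 1 against a single-copy autosomal reference, versus 0.5 for carriers.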